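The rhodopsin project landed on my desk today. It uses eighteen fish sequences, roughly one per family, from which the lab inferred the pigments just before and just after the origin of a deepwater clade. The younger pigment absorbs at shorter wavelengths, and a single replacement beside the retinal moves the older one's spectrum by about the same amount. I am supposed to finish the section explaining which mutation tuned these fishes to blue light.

The spectra tell me what this replacement can do. Its date rests on eighteen sequences. If several families gained it separately, so thin a tree could fuse those gains into one early event, and my mutant would turn out equally blue-shifted.

My main job is therefore to sample within families. I will collect every usable rhodopsin, including those in transcriptomes, favoring early-diverging species and close outgroups. Then I will rebuild the tree, both ancestors and their list of differences.

For each candidate, I will read the posterior probabilities at both nodes, count origins, and subsample to see whether its position settles as sequences accumulate. Absence from early branches, with presence in separate nested clades, would suggest convergence. If the codon needs multiple changes, I will look for intermediate residues, though distance alone disproves nothing.

The revised candidates then go into the revised older pigment, singly and together, with the best repeated in another reconstruction. Until placement and effect both hold, I will write that the replacement is sufficient in this background and that its timing depends on current sampling.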